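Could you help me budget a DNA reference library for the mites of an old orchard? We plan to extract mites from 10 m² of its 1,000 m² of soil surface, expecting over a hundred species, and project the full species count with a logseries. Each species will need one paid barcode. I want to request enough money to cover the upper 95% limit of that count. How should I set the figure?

Most people would add 1.96 of Fisher's standard errors, but with 1% sampled, that margin is about three to five times too narrow, even under an exact logseries. Use the area-based variance, which corrects this.

Given s species among n mites, solve s = α ln(1 + n/α). Put ω = 10α/n, S = α ln(1 + 1000/ω), U = S − s, x = 10/(10 + ω) and X = 1000/(1000 + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

State that your budget assumes orchard-wide logseries abundances, and request S + 1.96√Var(S) barcodes.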